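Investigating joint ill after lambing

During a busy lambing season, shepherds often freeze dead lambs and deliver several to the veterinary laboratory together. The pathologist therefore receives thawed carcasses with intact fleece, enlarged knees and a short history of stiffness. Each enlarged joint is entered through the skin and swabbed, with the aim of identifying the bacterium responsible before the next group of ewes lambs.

Searing alone may spare bacteria deep in the coat, which multiply during thawing and follow the blade inward. Clean the site and disinfect it with 70% alcohol first. Once the fleece is completely dry and the alcohol is out of reach, flame for 2–4 seconds and incise with a sterile blade. Considerable contamination will persist, so begin with an apparently sound opposite joint, and be cautious about organisms equally common in sound and enlarged joints. This practice rests on limited experience in piglets. Check it in lambs by tracking the proportion of cultures with mixed growth.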